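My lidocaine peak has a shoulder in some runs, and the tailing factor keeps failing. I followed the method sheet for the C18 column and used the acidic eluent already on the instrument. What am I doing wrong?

Possibly nothing. I'd suspect the eluent first, because lidocaine is a base and tails if the pH or buffer strength is wrong. Try these in order, injecting standard several times after each:

1. Make fresh eluent exactly to the method, including any additive, and equilibrate for 20 column volumes. The existing bottle may be old or a different recipe.
2. Dilute fivefold in mobile phase. Improvement points to overload or too strong a sample solvent, so inject less or match the solvent.
3. Remove any guard and reseat the column fittings, since a dirty guard or a gap distorts peaks. Replace the guard if that helps.

If it still fails, fit a new column of the exact type specified. Shoulders on every peak suggest a damaged inlet, so in that case start there.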